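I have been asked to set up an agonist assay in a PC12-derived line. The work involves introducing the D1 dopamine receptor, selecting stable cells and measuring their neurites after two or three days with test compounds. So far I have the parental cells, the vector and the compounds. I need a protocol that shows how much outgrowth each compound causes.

The standard route is to select in ordinary medium and compare agonist with vehicle, but my vehicle cells would already be stimulated. This host stores and releases dopamine, and with D1 present it grows neurites on its own. Selection does not cure that. The background accumulates and can hide an agonist's effect, so the essential thing is to block the receptor during growth and deplete its ligand during testing.

1. From transduction onward, I will include 10 µM haloperidol, which prefers D2 but also blocks D1 at this dose. The cells will grow on collagen I in RPMI with 10% horse serum, 5% fetal bovine serum and glutamine.
2. I will plate them without withdrawing haloperidol.
3. One day later I will wash thoroughly, as any remaining antagonist would reduce apparent potency.
4. I will replace the medium with one containing 10 µM reserpine to block vesicular uptake and deplete dopamine. It stays in vehicle and agonist wells to the end, because otherwise the background returns.
5. I will add compounds and measure neurite length per cell 48–72 hours later.
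6. I will calculate response = (outgrowth with reserpine and agonist) − (outgrowth with reserpine and vehicle).

A pilot will settle the wash count and any reserpine pretreatment, judged by cell health, a low baseline and a strong response.

I also need controls. Untreated D1 cells should clearly outgrow the nearly bare parental cells. Reserpine alone and SCH-23390 alone, each at 10 µM, should suppress the excess. If only SCH-23390 does, I will suspect incomplete depletion or constitutive activity. Under reserpine, 10 µM SKF81297 should restore neurites within 48 hours, showing that the quiet baseline is not simply toxicity. That growth should be inhibited by the MEK inhibitor U0126 at 10 µM, but not by the PKA inhibitor H89 at 30 µM.

The doses come from single concentrations in one line and are unvalidated for ranking potency. Dopamine's role is inferred from drug effects, so I will measure my own background before relying on them.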